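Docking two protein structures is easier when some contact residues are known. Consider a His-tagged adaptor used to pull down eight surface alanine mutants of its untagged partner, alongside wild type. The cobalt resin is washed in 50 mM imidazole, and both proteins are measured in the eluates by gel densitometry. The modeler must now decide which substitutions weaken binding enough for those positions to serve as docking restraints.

The choice of restraints depends on how the lanes are scored. It is tempting to divide each partner band by the adaptor band, but under stringent washing, a bound partner can increase adaptor retention. Strong binders then receive larger denominators, defective mutants appear closer to wild type, and real contacts may be left out of the model.

Score the panel with adaptor input, resin volume, washes and loaded fraction held constant. Convert bands to pmol against each protein's own standards on the same gel. Subtract the partner recovered without adaptor, then divide each mutant's corrected amount by that of wild type at the same dose.

Display adaptor recovery in a separate plot that includes an adaptor-only sample. The prevalence of partner-dependent retention is not established, so this control must decide the matter. Normalizing to recovered adaptor is justified only when independent replicates show that adding partner leaves its recovery unchanged.

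Finally, calculate both scores and flag positions whose classification changes. Neither score is an affinity. Confirm candidate defects with an immobilized, biotinylated partner before setting restraints.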